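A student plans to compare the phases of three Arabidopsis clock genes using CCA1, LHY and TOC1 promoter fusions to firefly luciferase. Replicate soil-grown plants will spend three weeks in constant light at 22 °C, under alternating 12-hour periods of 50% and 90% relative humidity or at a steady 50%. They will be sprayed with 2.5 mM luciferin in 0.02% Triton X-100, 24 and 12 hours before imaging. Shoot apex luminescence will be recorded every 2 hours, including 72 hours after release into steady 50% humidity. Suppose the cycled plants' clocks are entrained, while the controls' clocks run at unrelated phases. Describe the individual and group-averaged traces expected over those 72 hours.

The first thing I would check is whether humidity could make the reporter look rhythmic by itself. Changes in transpiration could alter luciferin delivery, oxygen access or tissue temperature, giving synchronous changes in light output during the cycles. However, stomata and water status adjust over minutes to hours, and active luciferase turns over within hours. That could distort the first part of the release, but it cannot plausibly supply three further cycles at steady humidity. It would also tend to move all three reporters together, whereas the clock puts TOC1 roughly opposite the other two.

I would also check whether the luciferin lasts. As a rough estimate, 20 µL retained on a shoot supplies 50 nmol. Even a million reactions per second would consume under a picomole in 72 hours, so the reaction will not exhaust it, even with poor uptake. Degradation and dilution by growth may lower the baseline over days, but should leave the peaks recognisable. The advance sprays also discharge the luciferase that accumulated without substrate.

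You should therefore expect individual plants in both groups to oscillate with periods near 24 hours, giving about three cycles at 12 points per cycle. In the entrained group, replicates of each reporter will peak together, so their average will remain clearly rhythmic. CCA1 and LHY should peak close together, defining subjective morning, with TOC1 roughly 10 to 14 hours later. The averages may damp somewhat, since a one-hour difference in period separates two plants by about three hours by the end.

Control plants will peak at scattered times, so their averages will be nearly flat or weakly wavy. With random phases, the residual amplitude is roughly the individual amplitude divided by the square root of the plant number, or about a third for nine plants. That flattening reflects cancellation among running clocks, which detrended individual traces will show.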